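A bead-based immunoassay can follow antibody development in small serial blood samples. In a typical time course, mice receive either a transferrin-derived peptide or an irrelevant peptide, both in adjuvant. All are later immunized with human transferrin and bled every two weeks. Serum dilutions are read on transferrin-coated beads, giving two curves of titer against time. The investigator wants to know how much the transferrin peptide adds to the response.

Include a concurrent cohort primed with adjuvant alone, and give it the same protein doses and bleeds. Two diverging curves cannot show which cohort moved. An irrelevant peptide can depress later titers roughly threefold, even if it lacks homology and provokes nothing detectable after priming. Neither sensitive beads nor baseline bleeds reveal what the response would have been without peptide.

At a prespecified bleed, average the log10 titers for the test (T), irrelevant (C) and adjuvant-only (A) cohorts. The gap has two components:

T − C = (T − A) + (A − C).

Estimate all three contrasts by ANOVA with Tukey intervals, and express each as a fold change, 10^difference. Enhancement requires T to exceed both A and C. If T is near A while C lies below, the control suppressed the response. Wide intervals settle neither question.

Evidence for such suppression is narrow and its frequency is unknown, so never apply a threefold correction. Examine your own control at the last bleed by adding beads coated with it, and compare transferrin-specific cytokine responses with those of the adjuvant-only cohort.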